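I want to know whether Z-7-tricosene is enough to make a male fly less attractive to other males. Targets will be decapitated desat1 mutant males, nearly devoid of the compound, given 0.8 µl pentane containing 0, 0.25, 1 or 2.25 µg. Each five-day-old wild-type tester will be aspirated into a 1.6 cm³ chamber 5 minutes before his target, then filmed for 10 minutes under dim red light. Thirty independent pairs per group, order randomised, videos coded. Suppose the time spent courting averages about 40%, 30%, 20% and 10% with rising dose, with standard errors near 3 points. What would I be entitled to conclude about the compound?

You could conclude that Z-7-tricosene is sufficient to make these males less attractive to other males, and that it acts dose-dependently. Courtship falls by 30 points overall, roughly seven times the standard error of that difference. Pentane could conceivably affect behaviour, but it evaporates quickly and every target receives the same volume, so it cannot produce the gradient. Decapitation and the mutant background are likewise shared, and dim red light largely removes visual cues. The doses also bracket the roughly one microgram that a normal male carries, so the effect appears at natural amounts. Restoring about that much halves the time spent courting, from 40% to 20%.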